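A flow cytometry binding assay is meant to show how well engineered lactobacilli catch non-infectious virus particles. Its blank uses particles without the protein that the bacteria recognise. These nevertheless adhere, probably through their sugars, and subtracting their signal makes capture look poor. In general, a reference with activity of its own can conceal the activity under test.

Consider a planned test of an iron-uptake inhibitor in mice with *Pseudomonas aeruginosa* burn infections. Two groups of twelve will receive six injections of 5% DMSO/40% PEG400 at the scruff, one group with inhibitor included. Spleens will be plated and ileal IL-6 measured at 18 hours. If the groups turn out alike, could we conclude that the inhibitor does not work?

Everything here is measured from a single reference that has itself been dosed. Similar outcomes can therefore mean that neither intervention works, or that the reference already does much of the work. The solvent stands where the blank particles stood, and its protection takes the place of their stickiness. We could conclude only that the inhibitor adds no detectable benefit to this mixture.

The remedies differ, however. A competing sugar can quiet the binding blank, whereas here the ingredient should be replaced. PEG400 inhibits *P. aeruginosa* at about 35%, below the strength used, and this mixture can reduce organ counts and inflammation even from a remote site. No subtraction recovers an effect that had no room to appear.

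Choose the vehicle for biological inactivity, then solve solubility. Try 10–20% w/v aqueous hydroxypropyl-β-cyclodextrin, checking growth curves and comparing it with saline in infected mice. If it leaves disease essentially unchanged, test the inhibitor alongside both controls.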